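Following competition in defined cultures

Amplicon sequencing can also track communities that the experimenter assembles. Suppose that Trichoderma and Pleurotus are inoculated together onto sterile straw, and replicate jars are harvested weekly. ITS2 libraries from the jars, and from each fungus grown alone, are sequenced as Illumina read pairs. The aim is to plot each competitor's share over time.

Such a curve assumes that both competitors' reads survive processing equally well. Yet one taxon's reads may lose quality in mid-sequence while another's remain sound. Conventional DADA2 filtering and merging then remove the former, and the winner can appear extinct.

The solution is to let each read's quality determine its length. Once primers and read-through are gone, treat all libraries with Trimmomatic's paired-end SLIDINGWINDOW:5:20, which cuts where five adjacent bases first average less than Q20. Filter the surviving pairs afterward, with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, and proceed to error learning, denoising and merging. Merely relaxing the filter leaves unreliable tails in the overlap.

The effect has been characterized in few fungi, so the single-species jars provide a valuable test. For each, calculate retention as merged pairs divided by raw pairs, with and without trimming. A gap between species that closes after trimming reveals the bias. If retention falls instead, check that the mates still overlap by 12 bases, and lower the quality threshold if necessary.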